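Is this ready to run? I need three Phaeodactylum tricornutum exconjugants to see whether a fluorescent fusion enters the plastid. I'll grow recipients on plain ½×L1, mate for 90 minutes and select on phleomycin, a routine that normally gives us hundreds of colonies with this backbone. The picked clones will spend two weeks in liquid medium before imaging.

I paused over how you feed the cells beforehand, since nutrition can leave a mark that persists into a procedure. Visceral fat from fasted rats, for instance, loses a hormone response even in nourishing culture medium, probably for lack of a signalling protein. For your diatom, growth plates with 5% LB roughly double the harvest and the exconjugants per cell, even when sparse bacteria are present, so you may well get fewer colonies than you could.

That matters when the answer depends on colony numbers. You need three out of hundreds, and will judge protein location in their descendants, many generations later. A higher yield would only leave more colonies unpicked. Use your plain plates and go ahead.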